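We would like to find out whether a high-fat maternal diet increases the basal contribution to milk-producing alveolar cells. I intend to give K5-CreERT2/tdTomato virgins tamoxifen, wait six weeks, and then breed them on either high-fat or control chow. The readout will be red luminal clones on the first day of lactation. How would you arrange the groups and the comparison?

An inducible reporter can turn on in animals that never received the inducer. K14-rtTA/TetO-Cre does so, giving small luminal clones at lactation although its labeling in virgins is confined to basal cells. In induced mothers of that line, luminal clones may reflect stray promoter activity during pregnancy or occasional real basal conversion.

Your driver might be cleaner, but comparing two dosed groups cannot separate a change in cell fate from a change in background. For each diet, breed several K5-CreERT2/tdTomato littermates that never receive tamoxifen, and collect them at the same parity and stage. Count luminal clones per epithelial area and note labeled basal neighbors. As an initial adjustment, try taking the undosed mean from the dosed mean within each diet, with mothers as replicates.

Counts near background would argue for leak. Attribute a clear excess to basal cells only after ruling out luminal labeling at the pulse and confirming by another tracing strategy. Set up four groups, with dosed and undosed mothers on each diet.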